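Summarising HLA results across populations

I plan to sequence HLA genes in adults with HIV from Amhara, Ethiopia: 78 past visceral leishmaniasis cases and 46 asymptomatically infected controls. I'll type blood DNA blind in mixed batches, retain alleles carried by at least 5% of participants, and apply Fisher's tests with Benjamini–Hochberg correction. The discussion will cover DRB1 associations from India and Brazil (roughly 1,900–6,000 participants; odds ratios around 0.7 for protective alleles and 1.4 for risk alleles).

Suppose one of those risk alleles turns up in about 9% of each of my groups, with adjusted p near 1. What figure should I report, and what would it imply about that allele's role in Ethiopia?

At 9% carriage, you would have about 7 carriers among 78 cases and 4 among 46 controls. Your 5% filter could discard rarer alleles, but it requires only 7 carriers overall, so this one, with 11, would be tested.

The real limit is how little those 11 carriers can tell you. If the odds ratio of 1.4 applied in Ethiopia, 9% carriage in controls would correspond to about 12% in cases, or 9 to 10 people against your 7. That gap of two or three is about the size of ordinary sampling variation in the case count alone. Power would be below roughly 10% before correction, and lower afterwards. Reaching 80% would take roughly 1,500 people per group even for a single test. A nonsignificant result is therefore expected whether the effect is present or absent.

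Report the counts and an odds ratio of about 1.0 with its 95% confidence interval, roughly 0.25 to 5 by the exact method. You can give the adjusted p alongside, but a value near 1 is not evidence of no effect. The interval comfortably includes 0.7, 1.0 and 1.4. Check whether the published estimates are per allele or per carrier, although the two will be similar at this frequency.

The result leaves the allele's role in Ethiopia unresolved, and supports neither a failed replication nor a difference due to ancestry, parasite or HIV. I would write: “Carriage was similar in both groups, but the estimate was imprecise and compatible with both no association and the effect reported in India and Brazil.”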